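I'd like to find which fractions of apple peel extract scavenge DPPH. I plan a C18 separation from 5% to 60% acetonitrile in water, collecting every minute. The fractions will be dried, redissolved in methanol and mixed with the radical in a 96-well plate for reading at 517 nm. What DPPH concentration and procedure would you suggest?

Whenever a workflow includes both a reactive probe and a separation, I ask whether the probe could be transformed along the way, since the change would be credited to the sample. That happens when DPPH mixtures are injected into water-rich gradients. The run reduces the radical, and can remove its peak even at 1 mM. Such assays need DPPH-only injections to find where the ratio of radical to reduced form plateaus, with 2.5 mM a sensible first choice.

In your plan, only the peel extract is chromatographed. The radical stays in a plate, where ordinary concentrations work.

Use a final 100 µM DPPH in methanol, with the customary solvent controls and fraction-only blanks. Cover the plate, leave it for 30 minutes in darkness, and read it. After subtracting blanks, calculate inhibition as 100 × (control − sample)/control, and plot that against fraction number.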